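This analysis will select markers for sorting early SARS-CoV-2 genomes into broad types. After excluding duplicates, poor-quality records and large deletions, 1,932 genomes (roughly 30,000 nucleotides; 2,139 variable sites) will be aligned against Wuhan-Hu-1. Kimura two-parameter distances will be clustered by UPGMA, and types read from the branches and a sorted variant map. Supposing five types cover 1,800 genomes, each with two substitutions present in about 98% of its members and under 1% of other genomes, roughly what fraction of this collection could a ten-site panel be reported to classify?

The five types contain 1,800 of 1,932 genomes, or 93%, leaving 132 outside the scheme. If assignment requires both markers, each present in about 98% of members, then 96–98% of members will qualify, depending on whether the absences coincide. That gives roughly 1,730–1,765 genomes. False assignments will be few, since each marker occurs in under 1% of other genomes.

UPGMA assumes equal evolutionary rates, so the types could in principle be products of the clustering. For that to matter, the groups would have to lack support in the sequences themselves. Here each has two substitutions that are nearly universal within it and nearly absent elsewhere, a pattern visible in the alignment without any tree. Another algorithm might rearrange the branches or move a few borderline genomes, but the same marker pairs would sort the same sequences. At such low divergence, the Kimura correction is also negligible.

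The ten-site panel can therefore be reported to classify about 90% of this collection, approaching 93% if one marker of a pair is accepted.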